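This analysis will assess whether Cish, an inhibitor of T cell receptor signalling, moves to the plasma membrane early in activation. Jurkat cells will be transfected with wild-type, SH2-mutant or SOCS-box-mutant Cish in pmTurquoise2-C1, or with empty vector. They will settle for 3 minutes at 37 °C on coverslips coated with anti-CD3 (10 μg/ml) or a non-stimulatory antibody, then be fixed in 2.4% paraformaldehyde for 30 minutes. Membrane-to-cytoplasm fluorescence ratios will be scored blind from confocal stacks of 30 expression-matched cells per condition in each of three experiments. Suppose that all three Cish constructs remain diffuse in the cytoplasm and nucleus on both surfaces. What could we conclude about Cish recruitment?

A Jurkat cell touching anti-CD3 forms signalling clusters within seconds and spreads over the next few minutes. Cells land at different times, but those attached at three minutes should be within the early signalling period. Paraformaldehyde arrests them early in the 30-minute incubation, so fixation does not appreciably extend stimulation. Spreading relative to the control surface would confirm activation.

Meanwhile, Cish carries a fluorescent protein that could conceivably disable it. To explain the result, the tag would have to abolish targeting. The C1 vector places it at the N-terminus, away from the central SH2 domain and leaving the C-terminal SOCS box free, an arrangement that SOCS proteins generally tolerate. Inactivation is therefore unlikely, and diffuse fluorescence is no evidence for it.

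Overexpressed Cish could also outnumber its docking sites, hiding a small bound fraction. That limits sensitivity, but substantial relocation would still change the membrane-to-cytoplasm ratio.

The supported conclusion is that tagged Cish shows no detectable bulk recruitment to the plasma membrane after three minutes of anti-CD3 stimulation, and that neither mutation visibly changes its distribution. Brief contacts, a minor membrane pool or later recruitment remain possible, and the mutants cannot reveal domain requirements for a movement that the wild type does not show.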